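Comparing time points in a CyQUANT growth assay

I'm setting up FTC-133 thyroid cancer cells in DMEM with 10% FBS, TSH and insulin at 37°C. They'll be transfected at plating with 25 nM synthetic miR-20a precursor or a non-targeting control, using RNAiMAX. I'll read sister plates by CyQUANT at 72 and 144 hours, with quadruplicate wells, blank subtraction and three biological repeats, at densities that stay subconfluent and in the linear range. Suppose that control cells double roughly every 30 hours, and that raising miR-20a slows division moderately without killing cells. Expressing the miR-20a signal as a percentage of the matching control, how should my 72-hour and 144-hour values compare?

Let's sketch two growth curves. Our controls complete about 2.4 doublings by 72 hours and 4.8 by 144, so slower cells fall progressively further behind.

Transient transfection works best in readily transfected adherent lines and relies on enough RNA surviving division. FTC-133 is that sort of line, but we dilute the mimic roughly fivefold by the first reading and thirtyfold by the second. Could that hide the effect? A 25 nM dose is generous, and Argonaute-loaded RNA lasts for days, so suppression should continue beyond 72 hours. Even if it stopped then, both cultures would grow at the same rate and the percentage would hold steady. To close the gap, treated cells would have to outgrow controls, which is unlikely while both remain subconfluent.

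CyQUANT relies on similar DNA content per cell, as in ordinary cycling cultures. Accumulation in G1 could lower our treated signal slightly, but would not reverse the trend.

We should therefore expect both values below 100%, with the 144-hour value lower. As a rough illustration, lengthening the doubling time to 40 hours gives about 66% at 72 hours and 44% at 144. Some late fading of the mimic would make that second drop smaller.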